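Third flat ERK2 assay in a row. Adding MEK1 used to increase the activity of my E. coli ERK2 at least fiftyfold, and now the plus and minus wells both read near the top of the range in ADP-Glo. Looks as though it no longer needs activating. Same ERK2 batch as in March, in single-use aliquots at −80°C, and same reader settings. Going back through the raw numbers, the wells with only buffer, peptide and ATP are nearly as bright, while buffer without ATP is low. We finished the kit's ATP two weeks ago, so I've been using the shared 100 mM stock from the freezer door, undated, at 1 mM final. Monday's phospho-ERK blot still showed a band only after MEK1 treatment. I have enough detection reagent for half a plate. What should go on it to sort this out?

Use it to compare the shared ATP with fresh ultrapure ATP, because the old stock very likely contains ADP. At 1 mM, just 5% hydrolysis gives 50 µM ADP before any kinase acts. Your bright enzyme-free wells fit that, and the blot says ERK2 still depends on MEK1 for phosphorylation.

Start with duplicates of buffer alone, each ATP alone at 1 mM, and each ATP with peptide. Read those ten wells first. If only the old ATP is bright, you have your answer. If fresh ATP lights up only with peptide, replace the peptide. If both are bright alone, suspect incomplete ATP depletion, since 1 mM is the standard kit's limit. Check that magnesium is present, allow the full 40 minutes at room temperature, and retry at 100 µM. If that fails, replace the depletion reagent.

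Once the blank is low, use fresh ATP and peptide for triplicates of no enzyme, ERK2 alone, MEK1 alone and both kinases. Add duplicate standards at 0, 1, 5 and 20% ADP, keeping total nucleotide constant. That makes 30 wells altogether.

Use the fresh ATP for the MEK1 activation step too, or you will carry ADP over, and freeze the rest in single-use aliquots.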